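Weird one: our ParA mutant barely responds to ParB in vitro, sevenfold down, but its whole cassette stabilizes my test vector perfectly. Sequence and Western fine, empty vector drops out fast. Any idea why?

Most likely the remaining activity is enough with the genes beside parS, a layout that can hide substantial defects. Assuming you measured ATPase stimulation, partition needn't scale with it, and a retention assay saturates easily. Loss rates of 0.01% and 0.1% per generation both leave at least 95% retention after 50 generations.

To sensitize the assay, supply parAB from a compatible low-copy plasmid to a parS-only test vector, selecting only for the supplier. Adjust expression until wild type fully stabilizes it, then compare the mutant at matching protein levels. This can expose weak mini-F alleles, though the reason is unsettled and your system may differ. Report both layouts, since sensitized rates aren't natural ones.

Next, the in vitro assay may exaggerate the defect. Stimulation often depends on nonspecific DNA and parS, and ParB is so concentrated at the partition complex that it could overcome weaker binding. Titrate ParB with both DNAs present, adding CTP if yours is a CTP-binding type. Recovery at high ParB points to weaker affinity, while a lower plateau suggests impaired activation or partly inactive protein, so use a fresh prep alongside wild type.

The third possibility is that the cassette stabilizes the vector without ParA, by raising copy number or carrying a toxin-antitoxin module or multimer resolution site.

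I'd test that in parallel by putting an in-frame parA deletion or a Walker A lysine substitution into the same cassette, checking that ParB levels stay similar. If it stays stable, measure copy number by qPCR and trim the cassette to the promoter, parAB and parS. If it drops out, your mutant works at least partly. Then compare it with wild type over 100 generations or more, and image plasmid foci if they still tie, since positioning can deteriorate before retention does.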